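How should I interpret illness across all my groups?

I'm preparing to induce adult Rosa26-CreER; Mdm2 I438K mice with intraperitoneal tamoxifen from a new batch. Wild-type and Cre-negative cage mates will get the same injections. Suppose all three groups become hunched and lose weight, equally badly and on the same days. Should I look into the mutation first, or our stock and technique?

Start with stock and technique. This line does have a particular problem in which intraperitoneal tamoxifen in oil injures the gut of induced mutants while controls stay healthy, which is why subcutaneous induction is its default. In your scenario, though, the controls are just as ill. The illness occurs without the induced mutation, so they are correctly pointing to the procedure or preparation, and you need no route comparison in mutants to conclude that. Pause dosing, involve your veterinarian, and check the preparation, dose calculation and injection technique.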